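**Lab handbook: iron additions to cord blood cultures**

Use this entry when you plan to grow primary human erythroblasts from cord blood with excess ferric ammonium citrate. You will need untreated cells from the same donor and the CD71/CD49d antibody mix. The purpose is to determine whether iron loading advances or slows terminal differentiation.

1. Divide every harvest between cytometry and slides. In ALAS2-mutant HUDEP-2 cells, which lack sufficient heme, both markers are reduced while mature forms are proportionally scarcer. This is not established for iron-loaded primary cells, so validate the markers here.
2. Stain with May-Grünwald-Giemsa and count each stage, because this follows maturation without the antibodies.
3. Never accept two dim markers alone as proof of advancement, since one treatment can affect both.
4. Enter counts and intensities together, naming the source of each conclusion, so that any conflict is visible.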